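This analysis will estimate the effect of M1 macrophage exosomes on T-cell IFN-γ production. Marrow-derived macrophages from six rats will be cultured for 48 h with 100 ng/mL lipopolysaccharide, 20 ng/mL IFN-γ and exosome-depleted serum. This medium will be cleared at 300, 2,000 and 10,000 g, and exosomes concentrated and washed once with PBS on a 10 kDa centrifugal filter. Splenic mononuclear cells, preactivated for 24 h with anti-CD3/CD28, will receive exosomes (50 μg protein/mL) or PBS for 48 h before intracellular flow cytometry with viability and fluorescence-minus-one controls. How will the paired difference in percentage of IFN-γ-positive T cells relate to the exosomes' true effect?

A 10 kDa filter retains IFN-γ, secreted IL-12, lipopolysaccharide aggregates and serum proteins along with exosomes, so washing will not remove them. Assuming 10% serum, our dose represents roughly an 80-fold dilution of the medium, leaving up to about 1 ng/mL lipopolysaccharide and 0.25 ng/mL IFN-γ. These levels can stimulate splenic accessory cells to make IL-12, which, with any carried over, drives IFN-γ production in preactivated T cells. The PBS control shares none of this, so the paired difference will probably overstate any stimulation by exosomes and could be positive even if they do nothing. Before attributing it to exosomes, we will purify them by size-exclusion chromatography and compare them with vesicle-depleted concentrate and identically processed cell-free polarizing medium.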